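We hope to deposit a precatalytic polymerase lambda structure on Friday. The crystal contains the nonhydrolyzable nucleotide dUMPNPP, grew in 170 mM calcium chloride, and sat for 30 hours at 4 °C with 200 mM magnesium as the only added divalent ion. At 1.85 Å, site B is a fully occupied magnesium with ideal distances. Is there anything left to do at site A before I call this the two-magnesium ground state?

That label could misidentify the main ion at site A, which may still be around 70% calcium. Site B can exchange completely while A does not, and even product formation would not settle the matter. Rebuild A with calcium at 0.7 and magnesium at 0.3. Refine it separately from B, keeping total occupancy at or below one and B-factors close to the surrounding oxygens. Because that ratio has little evidence behind it, try other starts and inspect an anomalous map. Keep your label only if scattering and geometry both support magnesium alone.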